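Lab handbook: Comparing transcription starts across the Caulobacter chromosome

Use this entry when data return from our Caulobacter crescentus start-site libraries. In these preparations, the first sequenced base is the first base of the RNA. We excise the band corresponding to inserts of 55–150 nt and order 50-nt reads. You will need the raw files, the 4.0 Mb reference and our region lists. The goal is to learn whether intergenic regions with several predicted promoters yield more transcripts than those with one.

1. Plot where 3′ adapter begins in the raw reads. The band guarantees no minimum insert, and direct end-to-end alignment can cost you half the library.
2. Remove adapter, record lengths, and align both trimmed and untouched reads end-to-end. Never clip 5′ bases, since they are the measurement.
3. Unless almost everything aligned, shorten failures one base at a time until their 5′ prefixes match exactly. Stop around 14–16 nt, adjusting with shuffled reads, because shorter matches increasingly arise by chance.
4. Tally first bases by strand, giving 1/n to each of n equal hits so that repeats are not overcounted.
5. Keep full-length reads, adapter-confirmed short inserts and other prefixes apart. They can represent different loci, so pooling may overstate productive transcription.
6. At each length, divide the regions' share of mapped reads by their share of the genome. Uniform coverage gives 1, and non-promoter controls show the background.
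7. To catch artifacts, check that the mapping gain fits the number of mappable adapter-bearing reads, that recovered ends favor known starts, and that patterns persist among unique hits.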